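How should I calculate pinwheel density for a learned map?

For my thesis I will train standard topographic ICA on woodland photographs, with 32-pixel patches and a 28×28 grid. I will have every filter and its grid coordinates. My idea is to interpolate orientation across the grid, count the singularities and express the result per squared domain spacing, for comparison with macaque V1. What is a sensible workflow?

First find out whether you have domains in visual space. This model forms them on its grid, but they disappear when units are placed at their receptive-field centers. A grid pinwheel count could therefore match the macaque's while overstating the resemblance.

1. Fit Gabors to the filters. A workable rule discards fits whose normalized mean absolute error exceeds 12.5%.
2. Draw a dot at each fitted center, using a cyclic color scale for orientation modulo 180°. This is the essential figure. Don't interpolate, since smoothing can manufacture patches.
3. Alongside it, color the grid by orientation and by center position, and look for distant regions covering the same location. Such overlap is the leading explanation, though only partly tested. Local scatter and sparse sampling might be enough by themselves.
4. Summarize spacing with 4, then 5, then 6 equal orientation classes. Histogram each class's centers in B equal spatial bins, about one per center, and calculate Σ p log(pB), where p is each occupied bin's share. Compare with 10,000 uniformly random sets of equal size in the same region. The lowest 5% signals unusually even spacing, which is usual for this model. A high value doesn't demonstrate domains.
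5. Score orientation similarity among visual-space neighbors, for example as mean cos(2Δθ), where Δθ is their orientation difference. Compare it with repeated shuffles of orientations among fixed centers.
6. Repeat that test on synthetic domains with your unit density and V1-like size and scatter.

These checks detect scrambling without explaining it. Scrambling alone also cannot reject the model, since whether real V1 keeps its domains in this plot is unsettled.

If the synthetic map fails to clearly beat its shuffles, reserve judgment. If it succeeds and your model clusters comparably, go on to spacing and pinwheels. If your model clusters much more weakly, leave the macaque pinwheel comparison out.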